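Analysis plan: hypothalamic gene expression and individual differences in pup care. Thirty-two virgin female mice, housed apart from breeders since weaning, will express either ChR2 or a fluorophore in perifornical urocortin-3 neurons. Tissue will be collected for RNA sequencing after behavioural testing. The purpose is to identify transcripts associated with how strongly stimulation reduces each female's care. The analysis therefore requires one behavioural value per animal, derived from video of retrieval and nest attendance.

Scores will come from three daily five-minute tests ordered ON, OFF, ON, identical in controls, with no earlier pup exposure. An initial baseline could establish stimulation-resistant parenting, compressing the very differences we want to relate to expression.

We will first test the group-by-session interaction, expecting improvement in controls and a deficit chiefly at the second ON. Non-retrievers will remain, with censored latencies.

For fraction retrieved and fraction of time in the nest with pups, we will compute d = OFF − second ON, then z = (d − mean control d) / s, where s is the pooled within-group standard deviation of d. This removes average practice gains. The mean of both z values will index suppression, whether acute or cumulative.

The index is unvalidated, and the ordering has limited support. Transcript associations will proceed only if scores vary more in stimulated females than controls, track latency changes, and are not explained by locomotion, viral expression or fibre placement. We will also compare groups during OFF, where persistent suppression would lower scores.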